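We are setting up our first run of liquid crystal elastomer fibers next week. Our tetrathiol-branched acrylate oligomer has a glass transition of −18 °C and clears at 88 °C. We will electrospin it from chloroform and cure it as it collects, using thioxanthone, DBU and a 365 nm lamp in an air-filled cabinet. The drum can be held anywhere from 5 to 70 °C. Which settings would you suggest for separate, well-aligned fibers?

A quick estimate from generic activation energies would favor 5 °C, and it could point in the wrong direction. Your oligomer can still flow at that temperature, and only gelation will fix it. Warming probably helps by speeding propagation, freeing reactive ends to move and weakening oxygen inhibition.

Begin with the drum surface at about 50 °C, comfortably under your clearing point, and the cabinet near 26 °C. Dissolve the oligomer at roughly 0.3 g/mL, adding 8–16% thioxanthone and 12–20% DBU by oligomer mass. Set the light to 0.4 W/cm² and the surface speed near 8 m/s.

Then repeat the run with the heat off. This control matters because the evidence for warming is thin, 50 °C is not an established optimum, and chilling remains untested. Wash each mat in dichloromethane to remove uncured material. Judge fiber separation by electron microscopy and alignment by polarized microscopy, since one can fail without the other. If either disappoints, work on faster curing before you lower the temperature.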